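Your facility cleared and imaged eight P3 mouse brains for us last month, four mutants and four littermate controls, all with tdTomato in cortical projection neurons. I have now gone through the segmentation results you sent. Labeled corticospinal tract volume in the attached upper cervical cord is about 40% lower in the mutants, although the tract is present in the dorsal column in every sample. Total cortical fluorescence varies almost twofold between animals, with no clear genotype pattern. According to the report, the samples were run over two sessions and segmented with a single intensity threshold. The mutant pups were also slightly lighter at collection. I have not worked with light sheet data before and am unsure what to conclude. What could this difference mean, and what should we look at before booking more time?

The mutants may have fewer corticospinal axons reaching the cord, but I would not trust the 40% figure yet. The reported volume counts voxels above a brightness cutoff, so a dimmer tract measures smaller even when its anatomy is identical. With twofold variation in labeling and four animals per group, that could contribute substantially, although the lack of a genotype pattern in cortex makes labeling alone a less convincing explanation.

First, match genotypes to sessions and plot each animal's tract volume against cortical fluorescence and body weight. If most mutants were run together, clearing or imaging differences could explain the result. A gap that persists within both sessions and at similar brightness is much more persuasive. Then ask us to resegment the existing images blind, using several thresholds relative to local background. We should compare cross-sectional area at matched levels, because volume also depends on how much cord was left attached.

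The most informative measurement is background-subtracted tract signal in the cord divided by that in the same animal's medullary pyramid, which largely cancels labeling differences. A tract that is already small at the peduncle and pyramid suggests fewer neurons or axon loss higher up. A normal pyramid followed by a drop suggests stalling or misrouting at the decussation. Check the raw images there for ventral or lateral strays, which thresholding can erase.

Developmental delay is the other main candidate. The tract is still growing into the cord at P3, so slightly less mature pups could show a sizable difference. Separating delay from a lasting defect will take older animals, around P10 to P14.

Hold off booking until the reanalysis is done. If the difference survives, plan on roughly six to eight animals per genotype from at least three litters, balanced across sessions. If it remains ambiguous, confocal imaging of cord sections is cheaper, and PKC gamma staining at about P21 shows the tract independently of tdTomato.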